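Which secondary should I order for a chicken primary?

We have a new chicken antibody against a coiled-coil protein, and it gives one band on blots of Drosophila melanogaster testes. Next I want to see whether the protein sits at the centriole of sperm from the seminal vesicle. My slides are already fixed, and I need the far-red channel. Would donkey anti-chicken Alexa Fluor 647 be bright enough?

Best answer: Choose something else, because donkey anti-chicken is itself mammalian IgG. Most donkey and goat IgG secondaries light up the centriolar region of mature fly sperm even without a primary.

Couple the dye directly to your chicken IgY, expecting a dimmer signal, or use an anti-IgY VHH nanobody if available. IgY and VHH appear to spare this region, though evidence is limited and direct labeling is an inference. Check that the nuclear base stays dark with nonimmune IgY matched for dye load and concentration, or with the nanobody alone. Do this on mature sperm, since younger stages can look deceptively clean.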